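In HaCaT keratinocytes overexpressing connexin 26 (Cx26), lowering the starting extracellular Ca2+ too far makes a Ca2+ add-back assay of hemichannels much less sensitive. From 60 µM, add-back produces a cytosolic Ca2+ spike within 20 seconds, then a broad wave peaking at 2–3 minutes. Starting at 20 µM abolishes that wave. Because low Ca2+ opens hemichannels, going lower seems helpful, but the readout is the area under a Ca2+ indicator's trace, which depends heavily on the wave. A weak signal can then be mistaken for low channel activity.

**What should I do?**

Equilibrate these cells in 60 µM Ca2+ for 15 minutes at room temperature. Record a baseline, raise Ca2+ to 2 mM (2 µL of 1 M CaCl2 into 1 mL, beside the imaged field), and record for ten minutes. The wave needs a final concentration above about 0.5 mM. Include matched cultures with a validated hemichannel blocker.

**Why does the wave disappear?**

The cause is unknown, and two untested explanations remain open. The wave may be Ca2+ release from intracellular stores that drain at 20 µM, or continued hemichannel entry that weakens as prolonged opening depolarizes cells. Starting at 60 µM preserves it either way.

**How far does this hold?**

The loss is established in HaCaT cells overexpressing Cx26. Starting at 60 µM, though not a proven optimum, also detects inhibition in HaCaT cells overexpressing Cx26G45E or Cx46. However, the area is unusable when an inhibitor drives traces below baseline, as can happen with Cx46. Do not assume that 20 µM is safe with other connexins, native expression levels or other cells.

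**How do I check a different system?**

If you use other cells, or want to start lower with another connexin, compare 20 and 60 µM with and without blocker in replicate cultures. If the gap between blocked and unblocked areas shrinks at 20 µM, use 60 µM. If the wave persists and the gap is clear and no smaller, 20 µM is usable. If neither level gives both a wave and a clear gap, check expression and try starting higher. This detects the problem without identifying its cause.

**When is lowering Ca2+ still right?**

Low Ca2+ remains appropriate for opening channels in brief patch-clamp recordings and short dye-uptake assays on healthy cells, because neither needs the wave. For add-back assays, start at 60 µM, and go lower only if the wave and the gap both hold up.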